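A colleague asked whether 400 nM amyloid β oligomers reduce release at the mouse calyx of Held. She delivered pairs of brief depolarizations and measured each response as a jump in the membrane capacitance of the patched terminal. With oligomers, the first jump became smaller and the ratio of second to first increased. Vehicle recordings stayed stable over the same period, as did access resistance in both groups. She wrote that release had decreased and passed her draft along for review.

Her responses are capacitance jumps from the presynaptic terminal. They report membrane added as vesicles fuse, so postsynaptic receptors contribute nothing to either number in her ratio.

Paired-pulse results under amyloid need extra care when AMPA receptors serve as the detector. There, desensitization at rest might hide increased release behind an unchanged ratio. That explanation is unreplicated and labs report mixed effects of desensitization, so anyone using those responses should check their own preparation with vesicle imaging. Her measurement is already independent of the receptors, and blocking their desensitization would resolve nothing.

The review can therefore follow the usual course. Divide the mean second jump by the mean first jump for each terminal, then compare the changes in first response and ratio with those in vehicle, accounting for terminals from the same animal. Her stable vehicle recordings and access resistance argue against rundown or a deteriorating recording.

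The smaller first jump indicates less exocytosis, and the higher ratio fits a lower release probability. Her conclusion can stand for this dose and synapse.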